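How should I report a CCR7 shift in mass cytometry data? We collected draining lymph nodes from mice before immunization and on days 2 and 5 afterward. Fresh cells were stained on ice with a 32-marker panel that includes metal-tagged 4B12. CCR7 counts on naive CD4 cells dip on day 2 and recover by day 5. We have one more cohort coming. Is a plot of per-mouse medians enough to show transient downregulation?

**Best answer:** Those medians could dip with no change in surface receptor. Immunization can alter chemokine levels, and bound CCL19 hinders 4B12 binding whether the antibody carries a metal or a fluorophore.

In your next cohort, keep the cells cold and divide every sample, including baseline samples. Before staining or fixation, give one half ice-cold 0.2 M acetic acid with 0.5 M NaCl to strip ligand, and mock-wash the other. Neutralize immediately with excess cold buffered medium, wash twice, and stain identically, with a viability stain and a CCR7-omitted control for each half.

Choose the exposure beforehand by loading baseline cells with CCL19 on ice and trying 15–60 seconds. Use the shortest wash that restores staining while sparing viability, lineage markers and CCR7 on unloaded cells. Evidence is limited and labs disagree, so this also checks that the method suits your panel.

Plot both background-subtracted time courses. If day 2 rises to the washed baseline, masking probably caused the dip. If the baseline falls instead, suspect acid damage. A persistent dip calls for permeabilized staining and mRNA measurements.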